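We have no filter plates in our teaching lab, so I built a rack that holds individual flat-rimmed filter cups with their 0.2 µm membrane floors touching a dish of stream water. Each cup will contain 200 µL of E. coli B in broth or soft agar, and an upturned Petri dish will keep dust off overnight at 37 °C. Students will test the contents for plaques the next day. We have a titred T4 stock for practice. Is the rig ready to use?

Close each cup with its own square of adhesive PCR film first. A cup behaves like a membrane-bottom well: under a loose cover it can lose liquid although its floor is wet. Students could then get weak broth titres and blank agar results from water that contains phages. An open top is unnecessary, since phages enter without wicking and still multiply with restricted air.

Seed about 10^5 CFU/mL with 1 mM CaCl2, in broth or 0.5% agar, and mark the level. Hold each cup by its sides and press the film around the entire rim. Put the rig in a lidded box wrapped with Parafilm, shake gently for an hour, and incubate overnight. Loosen the agar with 100 µL of phage buffer, then filter all harvests before plating.

Your cups are untested, so practise with T4 at 10^6 PFU/mL in the dish. Cup titre divided by dish titre should approach one without bacteria and greatly exceed one with them. If levels drop below the marks, improve the seal before class.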